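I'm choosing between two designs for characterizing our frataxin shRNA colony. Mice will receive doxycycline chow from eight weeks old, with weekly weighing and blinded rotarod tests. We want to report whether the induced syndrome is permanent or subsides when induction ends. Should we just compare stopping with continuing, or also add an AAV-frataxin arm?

Stopping induction alters both gene expression and drug exposure, and a drug that weighs most on weakened animals can produce an apparent rescue merely by leaving. Doxycycline may do so here, as it interferes with mitochondrial translation. The record across labs is mixed, so a claim that frataxin caused the recovery would need checking with a resistant transgene during continued dosing.

Your report, though, concerns whether the induced syndrome subsides. That syndrome includes whatever the drug contributes, and recovery by either route shows that it isn't permanent. Withdrawal is an adequate test of exactly this question.

Go with the first design. Randomize affected mice, balanced for performance, to stop or continue, and follow them with your normal controls for about twelve weeks. Report the outcome as the extent to which the syndrome reverses after doxycycline withdrawal.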